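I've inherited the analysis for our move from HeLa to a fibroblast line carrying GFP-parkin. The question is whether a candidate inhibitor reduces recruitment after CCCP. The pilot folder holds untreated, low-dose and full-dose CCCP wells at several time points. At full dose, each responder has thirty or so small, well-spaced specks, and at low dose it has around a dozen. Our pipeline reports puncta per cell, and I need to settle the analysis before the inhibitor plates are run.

The specks are many and well spaced, and there are fewer at the lower dose. That tells me more recruitment makes more separate objects in these fibroblasts, which is exactly what a count needs. I would be worried if parkin collected into one or two large puncta, since those can shrink and fade under an inhibitor while their number holds steady. Then I would use total punctum area and punctum-to-cytoplasm intensity. These cells don't behave that way, so I'll keep puncta per cell.

First, I'll overlay the detected outlines on stimulated and untreated images to see that the size limits fit and neighboring specks stay separate. I'll count the puncta in every reporter-positive cell, including cells with none, and take a mean for each well.

Next, I'll record how well the controls separate, using (median₁ − median₂)/√(MAD₁² + MAD₂²). The groups are full-dose and untreated wells, and each MAD is 1.4826 times the median absolute deviation across that group's wells. I'll also confirm that the automated low-dose counts fall between them, as the images suggest.

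Then I'll choose the imaging time from the pilot series, because fibroblasts needn't keep the HeLa schedule. I'll include a later time too, since an inhibitor may simply delay recruitment.

For the main experiment, I'll request several inhibitor doses, each with and without CCCP, on independent plates. I'll compare counts with the matching vehicle wells, check cell number for toxicity and look through the mitochondrial channel for any change in clustering caused by the compound.

If counts fall with dose while the cells remain healthy and the specks remain distinct, I'll report reduced recruitment at that time point. The existing pipeline can do this job.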